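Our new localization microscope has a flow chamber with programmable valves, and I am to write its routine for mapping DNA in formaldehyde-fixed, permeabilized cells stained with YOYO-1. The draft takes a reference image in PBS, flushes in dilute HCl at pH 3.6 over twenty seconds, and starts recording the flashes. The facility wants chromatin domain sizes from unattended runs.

I must replace the flush with slow acidification inside the chamber. A sudden drop can cost fixed nuclei roughly 40% of their volume within ten minutes, even in nearly salt-free water, and it worsens background and bleaching. The routine will load fresh PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, close the valves, and wait three to five hours while a parallel chamber approaches pH 3.7. Pumping in aged mixture would recreate the jump. Since that shrinkage estimate has thin support, I will compare nuclear volumes before and after.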